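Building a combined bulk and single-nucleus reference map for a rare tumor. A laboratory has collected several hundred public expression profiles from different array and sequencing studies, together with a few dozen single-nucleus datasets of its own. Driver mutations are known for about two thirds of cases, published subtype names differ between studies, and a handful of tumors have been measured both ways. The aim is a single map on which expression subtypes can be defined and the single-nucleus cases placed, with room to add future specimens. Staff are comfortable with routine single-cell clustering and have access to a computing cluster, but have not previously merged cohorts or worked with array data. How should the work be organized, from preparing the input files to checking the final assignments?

Build the map from the bulk tumors, freeze it, and project the single-nucleus cases onto it as pseudobulks. That keeps nuclear biases from defining subtypes and gives future specimens a fixed route in.

Start with a sample sheet recording patient, study, platform, driver and published label, and remove tumors duplicated between studies. Process each array study from raw files, using RMA for Affymetrix and limma for Illumina or Agilent. Run bulk RNA-seq through one pipeline to log CPM. Match genes by Ensembl ID, dropping platforms that pull the overlap much below 10,000.

For nuclei, remove ambient RNA and doublets, identify neoplastic nuclei by markers and inferred copy number, sum only their raw counts per tumor, and convert to log CPM. Although the reference is whole tissue, recovered nuclei need not reflect each cell type's share of bulk RNA, and normal cells can pull a tumor away from its subtype. This default may not suit every tumor type, especially where stroma defines subtypes, so also build all-nuclei profiles and check which version better matches bulk in your paired tumors.

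Cluster the larger studies separately first to see which groups recur. Then merge with ComBat, using your largest representative cohort as the reference batch. Hold out studies dominated by one subtype, because correction would erase their biology. Take about 2,000 variable genes and 20 to 30 principal components, run consensus clustering, and use UMAP for display. Keep clusters that are stable and span studies. Drivers and published labels, left out of the fitting, then provide a check and help reconcile names.

Use the paired tumors to drop genes that differ strongly between nuclei and bulk and to estimate the remaining offset. Refit on the retained genes, save the scaling and loadings, and assign corrected pseudobulks by nearest centroid or about 15 neighbors. If platform still dominates, a classifier based on within-sample gene pairs is a good alternative, and it also suits specimens arriving singly.

Finally, leave out one study at a time, repeating gene selection and correction, to measure agreement and set a threshold for unassigned cases. Each paired tumor should match its bulk subtype when excluded from the offset estimate. Before naming a new subtype, check which nuclei express its markers, since bulk clusters can simply reflect normal tissue or immune content.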